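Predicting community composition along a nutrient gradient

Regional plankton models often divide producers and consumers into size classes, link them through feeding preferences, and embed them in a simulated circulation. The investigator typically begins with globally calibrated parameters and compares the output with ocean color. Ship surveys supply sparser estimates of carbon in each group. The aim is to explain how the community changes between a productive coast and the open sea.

The outcome depends strongly on how grazing shuts down when prey become scarce. If this refuge is alike for all consumers, the smallest producers can prevail everywhere, with diatoms ranking last beneath a convincing chlorophyll field. The probable explanation is that the best nutrient competitors receive too much shelter. Shifting the common threshold is unlikely to help.

Size dependence should therefore be settled first. A grazer of volume V (µm³) is assigned the threshold T = a·V^0.27 mmol C/m³, initially with a = 0.012. Its preference-weighted food sum F gives an excess X = max(F − T, 0). Ingestion per unit biomass is gmax·X/(X + k)·(1 − exp(−ΛX)), distributed over its prey, where gmax denotes the maximum rate, k the half-saturation constant and Λ equals 1 m³/mmol C. This form allows coastal diatoms to dominate, though fewer grazer types may survive.

Because the relationship is not experimentally established, it should be run alongside a = 0.025 and a size-independent control. Surveyed group distributions, succession and consumer-to-producer carbon ratios then guide the choice.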